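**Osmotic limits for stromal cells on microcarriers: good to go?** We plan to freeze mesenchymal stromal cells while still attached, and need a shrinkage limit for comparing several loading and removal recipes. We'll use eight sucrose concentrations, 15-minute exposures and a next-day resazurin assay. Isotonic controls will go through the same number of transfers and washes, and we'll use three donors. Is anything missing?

**Best answer:** Many people would ask about losing beads during routine transfers, but your controls undergo those too.

What the controls lack is the substance that creates the stress. Comparing treated with untreated samples measures everything that substance does, intended or otherwise, and more donors only measure the total more precisely. If concentrated sucrose harms or dislodges your cells for reasons besides shrinkage, you'll underestimate their tolerance and may reject a good recipe.

Endothelial monolayers show why this deserves testing: sucrose can reduce their yield more than NaCl of the same nominal osmolality, so avoiding salt doesn't necessarily isolate volume. The evidence across labs is inconsistent, and I wouldn't assume that it carries over to stromal cells on beads.

Split each donor's carriers between sucrose and NaCl, at eight matched levels from 500 to 4000 mOsm/kg in the same calcium- and magnesium-containing buffer. Verify the solutions by osmometry. Similar curves would favour shrinkage as the explanation, while different ones call for rechecking the solutions and looking for bare beads. Take your limit from below the first appreciable decline in either solute, then try it in the complete recipe.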